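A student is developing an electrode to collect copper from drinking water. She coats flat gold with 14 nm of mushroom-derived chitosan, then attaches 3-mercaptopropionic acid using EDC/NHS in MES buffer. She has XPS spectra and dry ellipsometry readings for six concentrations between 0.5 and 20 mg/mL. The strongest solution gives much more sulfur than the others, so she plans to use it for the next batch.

**Question 1. Why does it matter that such a thin layer rests on gold?**

Gold binds thiols strongly, while the chitosan is merely adsorbed. Excess reagent appears able to take the polymer's place, so her most sulfur-rich electrode may have the least coating. This mechanism is inferred, and she should look for the damage in her own samples.

**Question 2. How should she decide which electrodes remain candidates?**

She needs buffer-only and EDC/NHS-only controls alongside the series. Every complete mixture should be near pH 6.5, since acid dissolves chitosan.

She then compares dry thicknesses. A value below the buffer-only control means lost film, whereas one below only the EDC/NHS control may just mean fewer EDC adducts. She also includes Au 4f in the XPS composition. An intact layer should show no more than roughly half a percent gold, and an increase accompanied by thinning signals detachment.

Next she fits S 2p for gold thiolate near 162 eV, thiol or disulfide near 164 eV, and oxidized sulfur or MES at 168–169 eV. Either film loss or thiolate disqualifies a condition. Thinning and rising gold come before detectable thiolate, so a missing 162 eV peak cannot clear an electrode.

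**Question 3. How does she choose among those that pass?**

She calculates total sulfur × the 164 eV area fraction and takes the lowest concentration at which it levels off, using replicates because the signal may be near the detection limit. Damaged films cannot give a degree of substitution even with thiolate subtracted, since the rest may not be on chitosan.

A thiol control without EDC/NHS helps distinguish adsorption from grafting. Nitrogen, amide bands and contact angle cannot do so, because the coupling agents alone change them. Finally, she soaks the chosen electrode in water under its working conditions and confirms that both film and thiol remain.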